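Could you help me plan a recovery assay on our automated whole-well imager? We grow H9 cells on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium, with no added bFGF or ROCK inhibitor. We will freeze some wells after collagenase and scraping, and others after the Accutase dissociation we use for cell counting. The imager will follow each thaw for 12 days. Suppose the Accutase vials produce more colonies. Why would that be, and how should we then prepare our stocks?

That is the result to expect, however you count. In this culture system, H9 frozen as Accutase single cells gives more colonies than H9 frozen as scraped collagenase clumps, despite the fragile reputation of isolated cells.

Nobody knows why. One idea, still untested, is that a well provides many more single cells than clumps, and that cryoprotectant enters them more evenly. Alternatively, scraping may injure or lose cells, in which case gently lifted clumps might recover just as well. Your colony counts cannot separate these explanations, but leaving scraped clumps behind pays off under either.

For your stocks, dissociate with Accutase according to the manufacturer's instructions and put one well's cells in each vial. Thaw onto the same kind of feeders. Leave bFGF out for all 12 days, because colony numbers from thawed single cells fall as the dose climbs toward the usual 4 ng/ml. Have the imager count before neighboring colonies merge.

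Verify karyotype and pluripotency markers before freezing and after recovery, and make the Accutase vials your bank.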